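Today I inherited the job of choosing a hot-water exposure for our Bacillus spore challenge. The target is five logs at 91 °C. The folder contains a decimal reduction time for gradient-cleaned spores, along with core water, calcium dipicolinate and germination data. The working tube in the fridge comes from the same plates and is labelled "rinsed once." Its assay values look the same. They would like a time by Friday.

My first thought was to multiply by five, but that wrongly treats the tubes as interchangeable. Barely washed spores outlast purified ones in hot water, especially when grown on plates, and all three assays can miss the difference. I would probably underheat.

I need a curve from the working tube itself. I will sample it over time at 91 °C in our treatment liquid and read off when viable counts have dropped five logs. Then I will add warm-up time and a batch allowance, and test those same spores at the coldest position.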